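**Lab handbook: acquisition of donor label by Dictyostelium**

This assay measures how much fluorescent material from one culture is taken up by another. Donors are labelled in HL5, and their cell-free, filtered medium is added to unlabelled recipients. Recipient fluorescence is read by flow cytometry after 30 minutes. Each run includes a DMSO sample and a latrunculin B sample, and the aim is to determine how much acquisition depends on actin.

Use the latrunculin B sample as the background and subtract it as usual.

1. **Confirm that the medium was filtered.** Latrunculin misleads when live Dictyostelium donors and recipients share a dish, because 10 µM latrunculin B can raise nanotube numbers roughly 25-fold. Those cocultures call for 50 µM cytochalasin D, checked by live imaging because the evidence is sparse. Here, recipients have no donor cells to connect to, so tubes cannot deliver label from them.
2. **Pretreat recipients and keep the drug present.** Latrunculin inhibits actin-driven engulfment, but cells recover after washout. Add it to the donor medium as well.
3. **Give both samples equal DMSO and the same batch of medium.** This keeps solvent effects and label supply from contributing to the difference.
4. **Chill, wash and read the samples identically.** Cold slows further uptake, and washing removes free label. Gate on intact single cells, since clumps inflate fluorescence.
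5. **Subtract mean fluorescence with latrunculin from mean fluorescence with DMSO.** This removes the shared contribution of autofluorescence and surface binding. Report the difference as latrunculin-sensitive uptake for each independent run.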